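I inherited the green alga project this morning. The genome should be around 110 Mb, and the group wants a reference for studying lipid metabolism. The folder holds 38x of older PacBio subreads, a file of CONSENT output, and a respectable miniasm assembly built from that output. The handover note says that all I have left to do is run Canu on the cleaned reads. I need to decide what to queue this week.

That respectable draft only tells me the corrected reads suit miniasm. If I pass them to Canu with its correction off, I could end up with contigs in the tens of kilobases and a third of the alga missing. Perhaps leftover errors trip Canu's stricter filters, but that is conjecture. The warning itself rests on little real data, so I need to measure what happens here.

My first job will therefore be full Canu from the subreads. My second will be miniasm from the subreads, with polishing afterwards because its contigs keep the read errors. That will show whether correcting first has already cost the existing draft some contiguity.

Could I rehearse on a little simulated genome? No, because it could pass while the real one fails, and it might flatter Canu.

For all three assemblies, I'll set total length and the sum of contigs over 50 kb against 110 Mb, then check base accuracy. I'll add NGA50 and misassemblies if I find a close reference. If miniasm comes out ahead, I'll keep it.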